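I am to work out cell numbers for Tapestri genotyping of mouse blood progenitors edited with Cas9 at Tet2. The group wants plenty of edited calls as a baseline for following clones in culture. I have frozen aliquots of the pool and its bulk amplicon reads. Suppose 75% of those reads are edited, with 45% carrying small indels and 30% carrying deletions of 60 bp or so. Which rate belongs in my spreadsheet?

My bulk figure comes from pooled DNA, whereas the calls I need will come from droplet PCR, with other primers and other software. The same alleles needn't be reported in the same proportions. In primary human T cells, at a PDCD1 site with many long deletions, Tapestri gives substantially less editing than bulk, and deletions beyond roughly 40 bp are underrepresented. That isn't established for mouse progenitors, but with so many long deletions here, entering 75% could leave the group short.

I need one aliquot measured both ways, with replicates. I'll count alleles at each indel length, divide by all alleles in that assay, and overlay the histograms. A single-cell deficit restricted to long deletions and larger than the replicate scatter would mean this site is affected, and I'd then plan from the pilot's single-cell rate. Matching histograms would let me keep 75%.

For today's estimate I have the small indels, 45% of all reads. That is only an uncalibrated placeholder, since it treats all long deletions as missed. It calls for 75/45, or about 1.7 times, as many cells. I'll enter 45% and schedule the pilot ahead of the main order.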